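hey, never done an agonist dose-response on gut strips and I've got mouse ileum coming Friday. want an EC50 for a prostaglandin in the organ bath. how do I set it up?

I'd run a cumulative curve on longitudinal segments. Assuming PGE2 or PGF2α, expect contraction. Make a 10 mM stock in ethanol or DMSO, freeze aliquots, and dilute on Friday, keeping bath solvent around 0.1% or less.

Cut 1.5 cm segments of distal ileum, flush gently, and mount with the lumen open in Krebs at 37 °C, bubbled with 95% O2/5% CO2. Set 0.5 g tension and equilibrate for an hour, washing every 15 minutes. Include 3 µM indomethacin from the start and in every wash to suppress the tissue's own prostaglandins, which can raise resting tone and mask part of the response to what you add. Give 60 mM KCl two or three times, washing between, until the contractions match.

Add agonist in half-log steps from 1 nM to 10 µM, dosing at each plateau, usually after one to two minutes. Run a vehicle segment alongside. If responses fade before you can add the next dose, switch to single doses for 60 seconds, with washes and 10 minutes between.

Mouse ileum contracts spontaneously, so measure mean tension over a fixed window, subtract baseline, and express it as a percentage of the KCl response. Fit a four-parameter logistic against log concentration, check that it reaches a top plateau, and average the log EC50s across five or six mice.

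Write out your pipetting volumes beforehand, remembering that each addition only supplies the difference from the previous concentration.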